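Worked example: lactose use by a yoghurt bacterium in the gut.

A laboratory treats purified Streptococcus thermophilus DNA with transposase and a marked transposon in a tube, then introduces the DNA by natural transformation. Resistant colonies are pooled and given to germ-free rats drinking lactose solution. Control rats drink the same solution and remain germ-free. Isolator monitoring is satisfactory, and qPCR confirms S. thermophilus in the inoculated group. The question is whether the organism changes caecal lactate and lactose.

How a library was built determines what might accompany it into an animal. Pools produced by mating can retain the E. coli donor, even after antibiotic selection and withdrawal of the diaminopimelic acid it requires. Since an assay aimed at the recipient overlooks those cells, such pools call for donor testing of the inoculum and the animals before metabolites are assigned to a species.

In this example, the streptococci took up purified DNA. No living donor ever shared their plates, so that source of error is absent, and normal gnotobiotic quality control is sufficient.

Proceed with the standard analysis. Express lactate and lactose per gram of caecal contents, and log-transform the values if their spread increases with the mean. Compare inoculated and control rats, allowing for cage effects, and report each difference with its confidence interval. Present the qPCR loads as evidence of colonisation. Differences between the groups can then be described as effects of colonisation with the S. thermophilus library.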